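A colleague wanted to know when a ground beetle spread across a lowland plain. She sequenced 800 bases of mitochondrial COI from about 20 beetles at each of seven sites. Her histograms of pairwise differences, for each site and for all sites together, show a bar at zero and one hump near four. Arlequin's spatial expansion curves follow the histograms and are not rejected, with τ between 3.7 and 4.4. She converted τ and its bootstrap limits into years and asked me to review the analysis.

Her analysis is sound. A passing fit can mislead when the distribution has two peaks away from zero. The model has room for only one of them, so τ tends to follow whichever dominates locally, and sites with a shared history can receive very different ages. That pattern would call for simulating one and two expansions before dating anything.

Her beetles show one hump, in the same position at every site and in the pooled sample, where a peak lost locally by chance would probably have reappeared. The bar at zero reflects recent local ancestry, which the model already allows for. There is therefore no reason to simulate successive expansions, and she can use τ as she has.

The conversion is years = τ × g/(2μL), with g the generation time in years, μ the mutation rate per site per generation, and L equal to 800. The same formula applies to the bootstrap limits. Her report should give the range across sites and plausible rates, because halving the rate doubles the age.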